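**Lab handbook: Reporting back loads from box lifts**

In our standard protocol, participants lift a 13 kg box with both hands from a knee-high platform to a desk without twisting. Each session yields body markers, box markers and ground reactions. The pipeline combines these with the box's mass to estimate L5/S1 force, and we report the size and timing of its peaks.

1. Flag peaks in the first and last quarters of handling. The furniture may still share the weight, so modelled peaks can be up to about 25% high and shifted towards pickup or placement.
2. Require the maximum vertical pelvis residual, the artificial balancing force, to stay below 5% of peak net external force, because whole-phase averages can hide spikes.
3. Verify important peaks by replacing the box's mass with measured handle loads, which capture the gradual transfer. Results elsewhere are mixed, so check the difference on our rig.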